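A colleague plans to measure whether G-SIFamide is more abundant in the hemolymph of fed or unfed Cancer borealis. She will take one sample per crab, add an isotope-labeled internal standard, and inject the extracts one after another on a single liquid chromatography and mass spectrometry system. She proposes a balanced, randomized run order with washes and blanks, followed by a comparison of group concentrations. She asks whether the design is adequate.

The detector here is a mass spectrometer, so no living ganglion meets one sample after another. That makes her routine design appropriate.

Feeding comparisons involving this peptide need special care when the readout is the gastric mill rhythm of an isolated stomatogastric ganglion. There, a static incubation at 1 μM in hemolymph leaves the circuit largely unable to give that response to the peptide again, although it has been washed. Each ganglion can then supply only one strong test.

Her instrument has no such biological response to lose. Its carryover consists of material left in the injector or column, which blanks reveal. The internal standard helps correct for extraction losses and differences in ionization, while the balanced order keeps drift from lining up with feeding state.

She should inspect the blanks, convert peptide-to-standard peak ratios to concentrations using her calibration curve, and compare the groups with each crab as one replicate. All the extracts can go through the same system, and the plan can proceed as written.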